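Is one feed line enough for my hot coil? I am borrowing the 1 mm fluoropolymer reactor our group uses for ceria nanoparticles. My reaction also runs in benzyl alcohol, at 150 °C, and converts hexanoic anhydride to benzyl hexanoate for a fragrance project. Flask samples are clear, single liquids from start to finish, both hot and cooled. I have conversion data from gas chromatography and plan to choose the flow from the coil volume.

Yes, one line is enough. Trouble arises when a reaction makes solids, as the ceria synthesis does, and they plug the heated tube. In that case, co-fed water is allowed to boil, and the steam apparently keeps the droplets moving.

Your mixture remains a clear liquid throughout, so there is nothing to deposit. Water would only consume anhydride and upset your timing. Pump it as a single phase, set the flow to heated volume divided by the desired reaction time, and confirm conversion by chromatography at the outlet.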